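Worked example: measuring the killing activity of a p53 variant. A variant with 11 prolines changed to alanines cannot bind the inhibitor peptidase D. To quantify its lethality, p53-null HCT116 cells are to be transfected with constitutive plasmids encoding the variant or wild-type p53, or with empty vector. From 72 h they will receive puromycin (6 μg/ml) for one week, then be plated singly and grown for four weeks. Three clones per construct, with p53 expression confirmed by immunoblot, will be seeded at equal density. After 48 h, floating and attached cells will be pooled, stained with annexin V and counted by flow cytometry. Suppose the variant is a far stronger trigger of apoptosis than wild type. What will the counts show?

Let's put the two clocks side by side. Plasmid-encoded p53 appears within a day, and a strong apoptotic signal kills within roughly another one to three days. We start measuring after 3 days of recovery, 7 of puromycin, 28 of cloning and 2 of final culture, about 40 days in all. The promoter is constitutive, so the variant has been acting throughout, and reseeding switches nothing on.

Now we ask what can become a clone. Getting from one cell to a million takes about 20 doublings, which in four weeks requires net growth of roughly 0.5 per day. Healthy HCT116 cells manage perhaps 0.8. If the variant kills even half its cells daily, it subtracts about 0.7, leaving a few dozen cells at best after four weeks. For this selection to be harmless, the variant would have to be only mildly toxic, which is the opposite of our premise. The clones we can pick will be those that express little, have damaged the insert or have disabled the downstream response. Wild-type p53 faces the same filter, through arrest as well as death.

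Does the immunoblot protect us? It shows that protein is present, but an inactive point mutant or a resistant cell can give an excellent band. Pooling floating and attached cells captures deaths in the last 48 hours, but the susceptible cells were washed away weeks earlier.

So we should expect few variant clones, possibly none, and those we recover will probably show low annexin V fractions, close to wild type and empty vector. Any remaining difference will greatly understate the variant's lethality. To measure it, we should make doxycycline-inducible lines, grow them uninduced, and count at about 24 to 72 hours after induction at matched p53 levels. Alternatively, we can assay marker-positive cells 24 to 48 hours after transient transfection.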